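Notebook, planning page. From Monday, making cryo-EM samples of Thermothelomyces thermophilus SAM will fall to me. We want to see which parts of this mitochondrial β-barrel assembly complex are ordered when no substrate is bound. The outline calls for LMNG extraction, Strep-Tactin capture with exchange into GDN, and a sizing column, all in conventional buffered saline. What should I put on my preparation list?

Arginine goes at the top. This fungal SAM forms artificial dimers in these detergents, so I could mistake a loop held by a neighboring complex for one that is naturally ordered. Early arginine favors single complexes. I will use 200 mM in the extraction, wash and elution buffers, rechecking their pH. Because I expect enrichment only, I will look for remaining pairs in the concentrated sample by blue-native PAGE, which sorts intact complexes by size. If complete single copies dominate, I will move on to imaging.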